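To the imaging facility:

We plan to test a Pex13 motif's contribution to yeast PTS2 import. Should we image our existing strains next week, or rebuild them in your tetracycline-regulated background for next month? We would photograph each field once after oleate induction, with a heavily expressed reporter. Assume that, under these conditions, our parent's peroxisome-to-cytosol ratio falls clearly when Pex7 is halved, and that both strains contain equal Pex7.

Our reply:

Photobleaching need not trouble you with a single exposure per field.

Judging machinery by its finished work is risky when that work is already at a ceiling. Cold detergent, for instance, leaves both weakly and firmly attached proteins in membrane rafts, concealing the difference. Surplus Pex7 can similarly keep import looking normal in a defective mutant.

Such masking needs a surplus, and your assay lacks one: halving the carrier already lowers the reading. A substantial loss of carrier activity should therefore show, and rebuilding would gain you little.

Use the existing strains next week. Bring three independent cultures of each, induced together, and keep exposures identical and below detector saturation. Calculate the mean ratio for each culture, then report the mutant's difference from its parent with a confidence interval.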